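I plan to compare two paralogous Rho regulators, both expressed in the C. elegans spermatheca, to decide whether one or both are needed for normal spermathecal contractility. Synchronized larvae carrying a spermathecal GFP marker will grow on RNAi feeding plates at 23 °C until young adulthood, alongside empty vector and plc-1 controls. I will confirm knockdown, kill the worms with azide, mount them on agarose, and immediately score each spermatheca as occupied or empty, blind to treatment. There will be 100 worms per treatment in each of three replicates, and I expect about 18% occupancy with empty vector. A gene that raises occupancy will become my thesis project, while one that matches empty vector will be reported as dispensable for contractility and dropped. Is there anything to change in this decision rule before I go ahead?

Your rule depends on what raised and unchanged occupancy can each tell you, so consider how either could mislead.

A failed knockdown could hide a phenotype, but you are confirming knockdown, and plc-1 will show that the assay detects retention. Synchronization, immediate scoring and blinding address age, handling and observer bias. Numbers are adequate for a large effect: counting just one spermatheca per worm, 3 × 100 = 300 observations give a standard error of √(0.18 × 0.82/300), or about 2.2 percentage points, before variation between replicates. A reproducible rise is therefore a reasonable lead.

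The negative verdict is less secure. These are paralogs expressed in the same tissue, so each might cover for the other. Both single knockdowns could then match empty vector even though the pair is essential. Nothing in your design excludes this, and it bears directly on whether one or both are needed.

Could contractility also be abnormal while occupancy looks normal? Occupancy reflects how often oocytes enter multiplied by how long they stay. Losing a Rho activator should weaken contraction and prolong the stay, but losing an inhibitor could strengthen contraction and shorten it. That could lower occupancy, which your rule does not cover. Faster transits mixed with occasional trapping, or slower transits with fewer entries, could leave it near 18%. Abnormal squeezing could also deform eggs without much change in timing. Your plc-1 control validates only the detection of trapping, so it does not remove these risks, and neither would a double knockdown scored the same way.

I would keep the screen, treat a reproducible change in either direction as a lead, and require two things before dropping a gene. First, include a double knockdown, confirming depletion of both targets and comparing it with singles dose-matched using empty vector. Second, film ovulations in live animals for any apparently negative treatment, measuring entry, dwell time and exit.

I expect the snapshot to catch a strong exit defect, but I am confident that it cannot establish dispensability alone. Whether either gene actually has a hidden role is open, so a match to empty vector should be reported only as no detectable change in occupancy.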